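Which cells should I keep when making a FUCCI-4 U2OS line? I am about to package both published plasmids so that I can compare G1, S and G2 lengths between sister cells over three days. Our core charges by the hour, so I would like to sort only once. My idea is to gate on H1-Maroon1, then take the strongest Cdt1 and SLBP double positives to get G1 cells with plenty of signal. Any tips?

Both gates could give you sluggish cells. Remove H1-Maroon1 from the SLBP plasmid before packaging, since keeping it stably expressed can hamper U2OS division. That rests on little evidence, but Cdt1, SLBP and Geminin cover your three phases without it. Add a different drug resistance to each vector and select with those instead. Also skip your strongest double positives. Geminin-low cells that bright are frequently quiescent or senescent, and may never give you sisters. Choose low Geminin, moderate SLBP and modest Cdt1, then check that the pool keeps pace with untransduced cells.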